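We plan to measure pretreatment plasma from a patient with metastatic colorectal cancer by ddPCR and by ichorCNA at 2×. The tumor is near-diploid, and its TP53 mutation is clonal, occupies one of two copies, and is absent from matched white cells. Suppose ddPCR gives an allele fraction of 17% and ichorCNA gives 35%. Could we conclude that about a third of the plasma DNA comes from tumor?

A TP53 variant raises the thought of clonal hematopoiesis, but your white cell result answers that. You are also extrapolating from one locus to a total, which goes wrong when the locus fails to report its source. That is why a negative ddPCR cannot cap tumor fraction: plasma may lack the marker yet carry substantial genome-wide signal. Low ichorCNA values have their own difficulty, since they may plateau near 5% or drop to zero, and need a locally measured floor.

Those problems require a missed marker or a weak signal. Your marker would be plentiful, and 35% is about seven times the height of such a plateau. For a clonal mutation on one of two copies, the ordinary conversion applies: twice 17% is 34%, in agreement with the sequencing. So yes, report a tumor fraction of about a third, and give both measurements.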